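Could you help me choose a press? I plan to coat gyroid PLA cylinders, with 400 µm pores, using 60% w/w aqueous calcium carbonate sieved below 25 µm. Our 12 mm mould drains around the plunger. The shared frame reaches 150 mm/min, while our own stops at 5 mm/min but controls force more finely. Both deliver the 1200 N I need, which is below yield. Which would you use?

Clogging by oversized grains is what people usually ask about, but your pores are sixteen times wider than the largest.

More important is that your liquid has a way out while you're pushing. When a concentrated suspension can drain as well as advance, a long stroke gives it time to thicken, and it may stop flowing before it has filled anything.

For you, 5 mm of travel means either two seconds or a full minute of leakage past the plunger. This is probably why speeds of 1–5 mm/min leave so little carbonate on these scaffolds. Your own frame would register a tidy 1200 N and still give you a scarce coating.

Book the shared frame, because speed governs infiltration even at equal force. Run at 150 mm/min in displacement control all the way to 1200 N, then stop. Try a spare first, and if the load overshoots, lower the stop trigger and keep the speed.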